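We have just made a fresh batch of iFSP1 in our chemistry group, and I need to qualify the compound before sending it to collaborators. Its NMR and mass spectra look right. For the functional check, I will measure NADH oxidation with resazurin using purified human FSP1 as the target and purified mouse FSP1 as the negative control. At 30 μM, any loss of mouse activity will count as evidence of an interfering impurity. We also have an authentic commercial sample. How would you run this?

Expect even pure iFSP1 to inhibit your negative control, so that criterion could condemn a clean batch. The compound is human-specific in cells, but only about 40-fold selective between the isolated enzymes, with IC50 values around 0.33 μM for human and 13 μM for mouse. At 30 μM, most activity disappears from both.

Those numbers are only a guide. Titrate the authentic sample against both enzymes under identical conditions, and require your batch to match its curves within run-to-run variation. For a one-dose selectivity check, use the geometric mean of your two IC50 values, approximately 2 μM.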